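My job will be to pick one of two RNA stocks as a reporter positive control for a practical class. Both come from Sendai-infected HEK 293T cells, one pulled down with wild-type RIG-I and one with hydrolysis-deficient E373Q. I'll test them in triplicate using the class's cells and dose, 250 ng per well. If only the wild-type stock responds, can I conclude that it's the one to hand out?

One bait holds on to wrong partners, and anything abundant can monopolise a binder like that. I'm reminded of test strips, where excess labelled antibody probably takes the sites needed for capture. E373Q probably fills with host RNA, and its catch is essentially non-stimulatory, so I couldn't use it to judge how much ligand the cells contained.

But I'm asking only which finished stock works. Any displacement has already shaped what is in the tubes, and I'll be testing exactly what the students will use. So yes, on that result I'll aliquot the wild-type stock and hand it out.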